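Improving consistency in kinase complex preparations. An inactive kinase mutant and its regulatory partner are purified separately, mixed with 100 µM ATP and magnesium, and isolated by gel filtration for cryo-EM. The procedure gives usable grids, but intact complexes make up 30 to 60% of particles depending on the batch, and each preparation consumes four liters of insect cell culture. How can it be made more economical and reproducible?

The likeliest cause of variation is dissociation as nucleotide is lost during gel filtration.

1. Keep ATP and magnesium in the running buffer and final sample. Try 1 mM ATP with 2 to 5 mM magnesium chloride, since even well-folded inactive mutants can bind nucleotide weakly. Not all do, so measure yours by titration. If 1 mM is far from saturating and assembly depends on ATP, compare other inactive substitutions and use one that binds more tightly.
2. Screen conditions by mass photometry, and check each batch's phosphorylation by intact mass.
3. Mix concentrated proteins with a 1.5-fold excess of the cheaper partner, use a 2.4 mL analytical column, and freeze grids immediately from the peak. Single-use frozen protein aliquots let one culture supply several sessions.
4. Test coexpression in 250 to 500 mL, purifying through a tag on the limiting subunit.

If complexes are intact in solution but break on grids, try mild BS3 crosslinking or a graphene oxide support.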